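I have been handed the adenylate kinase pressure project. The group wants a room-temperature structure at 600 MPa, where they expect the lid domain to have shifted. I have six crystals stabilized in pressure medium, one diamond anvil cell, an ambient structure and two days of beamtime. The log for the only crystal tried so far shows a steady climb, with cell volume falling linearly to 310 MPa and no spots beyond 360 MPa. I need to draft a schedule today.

My first thought was to climb to 600 MPa and let things settle there. But 360 MPa may mark the transition itself. A quick crossing probably leaves a mixture of conformers that destroys lattice order, and I cannot count on recovery afterwards. Cooperative switching seems to be slow, so the long wait should come earlier.

On the first evening I will take a fresh crystal to 240 MPa, two-thirds of the failure pressure and within the linear range, and leave it for 12–16 hours. I will keep it even if the spots weaken. In the morning I will recheck the pressure, try 50 MPa steps every 5–10 minutes, and collect at 600 MPa once pressure and cell dimensions are steady.

This approach rests on little evidence, and that step rate is untested. If it fails, the second night goes to another crystal with a longer hold or a different holding pressure. To confirm the transition, I will look for a break in volume against pressure and compare with an ambient structure in the same medium.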